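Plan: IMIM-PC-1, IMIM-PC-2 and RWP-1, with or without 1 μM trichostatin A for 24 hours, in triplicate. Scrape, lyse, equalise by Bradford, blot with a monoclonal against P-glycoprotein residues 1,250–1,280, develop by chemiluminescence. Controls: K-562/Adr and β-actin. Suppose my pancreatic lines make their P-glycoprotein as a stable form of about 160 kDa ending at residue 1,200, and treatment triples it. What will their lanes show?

Let's follow one P-glycoprotein molecule. It leaves the ribosome, folds and settles into a membrane, ending at residue 1,200. Over 24 hours of trichostatin A, its numbers triple. Could we lose it during scraping and lysis? We have supposed it stable, and cold detergent buffer with protease inhibitors should preserve most of it, so handling is unlikely to erase a threefold rise. It enters the gel, runs near 160 kDa and reaches the blot.

Now the antibody washes over it, looking for residues 1,250–1,280. Our molecule stops fifty residues before that stretch begins. There is nothing to bind, so tripling the protein gains us no signal. Our controls won't warn us, because the full-length protein in K-562/Adr carries the epitope, and actin only reports loading.

So all three pancreatic lines will show no specific P-glycoprotein band, with or without treatment, while K-562/Adr gives a strong band near 170 kDa and actin looks normal. We could easily misread that as no expression and no induction. To see the 160 kDa form and its rise, we should reprobe with an antibody whose epitope lies before residue 1,200, such as C219, which has a site near residue 570.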